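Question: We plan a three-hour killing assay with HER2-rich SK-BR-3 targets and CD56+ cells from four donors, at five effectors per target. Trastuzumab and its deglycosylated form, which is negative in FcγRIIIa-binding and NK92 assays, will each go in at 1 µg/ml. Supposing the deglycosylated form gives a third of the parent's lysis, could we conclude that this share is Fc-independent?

Best answer: That inference treats a damaged part as a missing one. Damage often leaves a little function, which abundance or a sensitive responder can magnify. The yeast kinase Cdc5, with its phosphate-gripping residues mutated, binds poorly in vitro yet still reaches its chromosome sites, possibly through remaining contacts. Docking then looks partly dispensable.

Your antibody still has an Fc, the dose is high, and primary cells are far more sensitive than NK92. Many weak contacts may add up, so you could be crediting Fc-driven killing to another pathway.

So no. With these effectors, deglycosylated trastuzumab is roughly 200-fold less potent than the parent and can reach about 40% of its lysis at 1 µg/ml. Titrate both in tenfold steps from 0.0001 to 1,000 ng/ml within each donor, using effectors plus targets without antibody as the baseline. Check purity, since 0.5% glycosylated antibody could give a similar shift. To test Fc independence, add F(ab')2 fragments or CD16 blockade, which should give baseline lysis if the Fc is responsible.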